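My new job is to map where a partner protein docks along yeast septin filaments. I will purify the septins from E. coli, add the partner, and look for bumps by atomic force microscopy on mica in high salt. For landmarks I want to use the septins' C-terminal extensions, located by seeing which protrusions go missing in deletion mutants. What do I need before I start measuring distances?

Septin filaments can be dotted before any partner is added. At least one bacterially expressed yeast complex has dots roughly every 32 nm on mica in 750 mM KCl, and loses them when either of two extensions is deleted. They are likely host lipid, though that has not been shown chemically. Since a deletion discards anything riding on the extension, I could mistake docking beside bound material for docking on a domain.

So I need septin-only images, followed by chloroform and methanol extracts of equal amounts of dotted and bare constructs. These go on a thin-layer chromatography plate with a buffer blank and phospholipid and detergent standards. I will also estimate the dots' lipid content from their size and count, spike a sample with no more than that, and extract it alongside.

Clean constructs with a visible spike would favour protein landmarks. Lipid or detergent would mean carry-over, and enrichment in the dotted construct would hint that it makes the dots. I will call my landmarks extension-dependent dots and run the plate before adding the partner.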